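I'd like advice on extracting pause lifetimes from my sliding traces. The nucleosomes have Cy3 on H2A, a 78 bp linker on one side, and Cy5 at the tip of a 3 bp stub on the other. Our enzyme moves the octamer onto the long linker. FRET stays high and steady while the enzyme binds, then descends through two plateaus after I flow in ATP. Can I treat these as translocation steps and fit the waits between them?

Yes, treat the descents as translocation and fit the pauses as usual. A dye becomes suspect when it sits on entry-side DNA and must be pulled into the core, where it may cause failed attempts that appear as rises and resets. Reports of that effect are mixed, so users of such constructs should check sliding against unlabelled nucleosomes on a gel. Your Cy5 is on the exit side and travels away from the core. Binding alone can also mimic part of an entry-side rise, resets included, but your signal holds steady until ATP arrives.

Select one H2A labelling class from the starting FRET values, and remove blinking and bleaching events. Locate transitions with a step-finding algorithm, then collect the durations of each plateau separately, keeping the initial wait apart from later pauses.

Fit each distribution, allowing for your frame time and for pauses cut short by bleaching. If a single exponential fits, the rate of leaving that pause is the reciprocal of its lifetime. Repeat at several ATP concentrations to learn which pauses depend on nucleotide binding.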